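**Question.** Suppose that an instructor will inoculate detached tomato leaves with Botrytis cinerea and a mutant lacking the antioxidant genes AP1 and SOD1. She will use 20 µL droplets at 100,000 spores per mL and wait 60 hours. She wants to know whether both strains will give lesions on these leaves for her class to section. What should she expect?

**Model answer.** A protective function is being removed in a single, possibly gentle setting, and such losses can stay invisible until something strains the system. Steroid-treated zebrafish larvae can show intact muscle until warmed, probably because weakened fibres tear only with vigorous swimming.

Detached tomato likewise largely masks detoxification defects that appear on attached leaves of other hosts, perhaps because it imposes less oxidative stress. That misleads anyone who generalises about what the fungus needs.

The instructor, however, is asking only about lesions on these very leaves. Masking may well occur, but poor infection elsewhere cannot change her answer. She should expect lesions from both strains, with the mutant's at most mildly reduced. She can inoculate detached tomato as planned and collect the tissue at 60 hours, without adding hosts.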